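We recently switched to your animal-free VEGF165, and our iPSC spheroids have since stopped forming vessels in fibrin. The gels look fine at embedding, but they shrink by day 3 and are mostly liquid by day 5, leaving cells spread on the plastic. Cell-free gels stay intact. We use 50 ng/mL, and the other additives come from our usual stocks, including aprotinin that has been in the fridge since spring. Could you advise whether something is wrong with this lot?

The most likely cause is the old aprotinin rather than the VEGF. Gels that set normally, liquefy with cells and stay intact without them point to cell-driven fibrinolysis. The cells activate plasminogen from the serum or fibrinogen, and without enough inhibitor the matrix dissolves before vessels can form. Inactive VEGF would more typically leave poorly sprouting spheroids in an intact gel.

Please make up fresh aprotinin and add it to both the gel and the medium at about 100 to 200 KIU/mL, renewing it at every feed. Check the units, as suppliers variously quote KIU, TIU or mass. Aprotinin is fairly stable, but a working solution kept for months is worth replacing, and frozen single-use aliquots remove the doubt.

The switch could still have contributed. VEGF stimulates plasminogen activator production, so a more potent preparation may overwhelm inhibition that was already marginal. Your 50 ng/mL is a standard dose, but it is worth checking the reconstitution calculation and trying 25 ng/mL. A new fibrinogen or serum lot, or more spheroids per gel, could also speed up breakdown.

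To separate these, use one batch of spheroids to compare old and fresh aprotinin, each with our VEGF and your previous one if any remains. Three wells per condition should give an answer by day 5. If fresh aprotinin rescues both, the stock was responsible. If only the gels with our VEGF dissolve, titrate it from 10 to 50 ng/mL. If everything dissolves, add tranexamic acid at about 1 mM, reduce the spheroid number and raise fibrinogen to around 5 mg/mL. Should the gels still fail, a collagen I and Matrigel mixture is a good fallback.

If the gels hold but vessels form only with your previous VEGF, that would point to our material or its handling. In that case, send us the lot number, your reconstitution and storage details and images of the comparison so we can investigate.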